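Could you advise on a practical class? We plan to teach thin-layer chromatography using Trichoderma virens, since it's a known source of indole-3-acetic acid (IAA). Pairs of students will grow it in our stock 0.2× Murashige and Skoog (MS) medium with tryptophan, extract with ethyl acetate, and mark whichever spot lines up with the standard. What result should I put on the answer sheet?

Your students will be naming something in a mixture from its travel distance alone. Whenever two substances cover the same distance, the anticipated one tends to get the credit. It happens with gels of reverse transcriptase products, where copies made by jumping to the wrong template can be as long as the intended ones and get counted with them. In your class the extra material would be a fungal metabolite, and everyone could record IAA without having seen any.

Don't promise a positive. T. virens can yield no detectable IAA or auxin activity in dilute MS, however well supplied with tryptophan, although it stimulates lateral roots on that medium. We don't know why. It can also produce a spot in line with IAA that has another colour and weakens with tryptophan.

Rehearse with MS and potato dextrose broth, each with and without 10 mM tryptophan. Spray with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C. Write "probable IAA" only for a spot of the standard's position and colour that tryptophan strengthens, most likely in broth, and check that its extract activates DR5::GUS auxin reporter seedlings.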